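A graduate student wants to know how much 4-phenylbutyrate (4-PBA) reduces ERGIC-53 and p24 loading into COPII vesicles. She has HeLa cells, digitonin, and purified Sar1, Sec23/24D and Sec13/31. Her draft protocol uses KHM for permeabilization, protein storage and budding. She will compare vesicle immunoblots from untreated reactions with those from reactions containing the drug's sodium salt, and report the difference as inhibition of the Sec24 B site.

Question 1. Which change to her protocol matters most, and why?

She should replace acetate with chloride. The B site uses clustered arginines to recognize carboxylates on export signals and 4-PBA, and acetate binds there too. KHM contains about 110 mM acetate, a large excess over a drug with only millimolar affinity. She risks weak baseline capture and an underestimated drug effect, even if budding looks healthy.

Question 2. How should she assemble the reactions?

The buffer should be 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, with no sorbitol needed. She may permeabilize in KHM, but must then wash and resuspend in chloride buffer. Coat stocks also belong in chloride, and NaCl should balance the drug's sodium.

Each 100 µL receives cells containing 25 µg protein, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31. She should titrate 4-PBA around 10 mM and incubate for just 10 minutes at 37°C, which limits contamination from post-ER membranes.

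Question 3. How should she interpret and check the blots?

Blockade reduces vesicle yield, so raw bands overstate selective cargo loss. She should divide each cargo's treated/control ratio by the mean ratio of syntaxin 5, membrin, Erv46 and Rer1, provided those change together. Sec22b is unsuitable with Sec24D.

Sec24D L750W defines complete blockade. As rough guides, it should leave a fifth to a quarter of corrected p24 packaging, and 10 mM drug should halve both cargoes. These expectations apply to CHO cells and may shift in HeLa.

Ribophorin I and a coat-free reaction test membrane integrity. Calnexin, BiP, GRP94 and ERp57 cannot, since blockade increases their packaging.

Because acetate's affinity and its impact on budding remain unmeasured, she should also compare both anions at matched ionic strength, with and without drug.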